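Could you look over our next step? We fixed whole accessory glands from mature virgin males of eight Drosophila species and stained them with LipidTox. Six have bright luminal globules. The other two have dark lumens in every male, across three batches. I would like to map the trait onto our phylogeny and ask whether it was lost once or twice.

Enter both dark species as unknown for now. A fixed gland wall can exclude dye in one species while admitting it in relatives, and every batch reproduces that barrier. How often this happens is not established, so test yours directly.

1. Inspect the lumens by differential interference contrast (DIC), preferably including live glands. Packed, unstained globules suggest poor access, although DIC cannot identify lipid.
2. Do the decisive test by puncturing further glands. Fix for 20 minutes in 4% paraformaldehyde, open the wall, and stain for an hour in LipidTox at 1:50 in PBS. Confirm in transmitted light that secretion remains, then image near the hole. Puncture a bright species alongside to show that the globules survive handling.
3. Repeat with LysoTracker Deep Red at 1:100 for an hour. It is not lipid-specific, but checks for dye-specific failure.

Score presence if luminal structures take up LipidTox. Score absence, meaning no detectable neutral lipid structures, only if exposed contents fail with both dyes and DIC shows no comparable globules. Conflicting results stay unknown and cannot count as losses.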